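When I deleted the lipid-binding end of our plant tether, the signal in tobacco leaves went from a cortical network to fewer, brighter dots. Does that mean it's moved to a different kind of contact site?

Not necessarily. My best bet is that the truncated protein has lost its grip on the plasma membrane and is clustering in the ER, assuming its ER anchor is intact. Fewer, brighter dots show that it has redistributed, but don't establish that those dots are contacts.

These are the possibilities I'd consider, likeliest first:

- The protein may be aggregating or forming stacked ER, which is common with strong expression in leaves. The dots should become larger and more frequent in brighter cells. Lower the expression and use a monomeric fluorescent tag. If your deletion leaves a long disordered linker dangling, that may not be enough, since some tethers, such as yeast Ist2, seem to need both ends anchored to avoid clumping. This varies and may not hold for yours, so test it as below.
- It may remain at a subset of ER–plasma membrane contacts by binding endogenous tethers. These dots should be stationary, lie at the cell surface and overlap with the full-length protein or a marker such as SYT1 or VAP27.
- It may have entered Golgi bodies or another compartment. Golgi bodies usually move rapidly along the ER and overlap with a marker such as ST-mRFP. If so, try a smaller deletion, since you may have removed a retention signal.

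For the next infiltration, compare the full-length and truncated constructs on the same leaf at Agrobacterium OD600 values of about 0.02, 0.1 and 0.3, with a luminal ER marker such as RFP-HDEL. Image at two days, using matched, nonsaturating settings, and collect a short z-stack and a one-minute movie. The movie is the quickest first check, because streaming dots are unlikely to be stable plasma membrane contacts. Stationary dots still need a contact marker, since the vacuole presses all the cytoplasm close to the surface.

If the dots persist at low expression, check for an intact fusion by western blot and replace the deleted end with another plasma membrane anchor, such as a C-terminal polybasic prenylation motif. A restored network would suggest that the dots came from losing attachment. You can also try point mutations in the lipid-binding residues, which are less likely to disturb folding but still free that end. I'd only claim a different contact site if the dots consistently track with a second organelle while staying on the ER, ideally confirmed by electron microscopy or in a stable line using the native promoter.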